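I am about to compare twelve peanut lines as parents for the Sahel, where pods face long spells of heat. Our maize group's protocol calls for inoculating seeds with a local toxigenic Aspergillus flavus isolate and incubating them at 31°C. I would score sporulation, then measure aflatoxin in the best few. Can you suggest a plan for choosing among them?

A quick ranking could crown a line that fails in heat. Maize that resists at 31°C can match a susceptible landrace's aflatoxin at 35°C with little sporulation. With only one accession and isolate behind that, peanuts need their own test.

Inoculate intact living seeds of every line and a susceptible peanut. Incubate three flasks per entry at each temperature, starting with maize's five days, and measure toxin in all of them. Adapt moisture and inoculum to peanut, confirming that the check accumulates plenty. Advance lines that stay low at 35°C while it stays high.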